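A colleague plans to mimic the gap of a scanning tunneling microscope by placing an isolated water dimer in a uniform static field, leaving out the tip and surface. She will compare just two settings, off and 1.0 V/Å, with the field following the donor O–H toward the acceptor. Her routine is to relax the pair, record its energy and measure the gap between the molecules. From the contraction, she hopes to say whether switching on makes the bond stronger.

This plan would miss the strengthening. Above roughly 0.5 V/Å, the water dimer gains binding with scarcely any contraction, so her two distances will look much alike.

She should also relax a single water molecule at each setting, with its dipole along the field when that is on. Binding is then D(F) = 2E_water(F) − E_dimer(F). Each setting needs its own monomer energy, since the field stabilizes unbonded water too. A donor O–H red shift would only corroborate the result. Add the two monomer jobs and report D(on) − D(off) as the gain.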